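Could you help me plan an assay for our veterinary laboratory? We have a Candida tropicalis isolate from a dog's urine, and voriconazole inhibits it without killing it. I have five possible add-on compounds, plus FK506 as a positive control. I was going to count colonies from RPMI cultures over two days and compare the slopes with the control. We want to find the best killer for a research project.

Run the cultures to 72 h and rank the compounds by how far viable counts have fallen at that point. Slopes can flatter a mixture whose survivors later multiply. With fluconazole in C. albicans, FK506 can give just that pattern, so use it only to gauge early activity. Support for this is limited, and your own curves must show whether it carries over.

First, read the voriconazole MIC on days one and three. An increase greater than twofold suggests tolerance for an add-on to abolish. Otherwise, the screen may reveal little.

Next, set up replicates at about 10⁵ CFU/ml, including no drug and each drug alone. Plate washed samples on drug-free agar at the start and daily, even from apparently cleared tubes. Use 100 µl neat as well as serial dilutions.

Score each as log₁₀(initial count/72 h count), taking three logs as fungicidal, and note any climb from the minimum. Compounds below 10 CFU/ml share first place until lower doses distinguish them. If positions are still shifting, keep sampling.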